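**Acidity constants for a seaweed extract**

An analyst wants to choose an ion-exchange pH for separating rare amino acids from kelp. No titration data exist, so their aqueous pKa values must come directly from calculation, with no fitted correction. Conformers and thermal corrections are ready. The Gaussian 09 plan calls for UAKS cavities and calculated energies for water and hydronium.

Most people would choose IEF-PCM, which tends to overestimate these values. Instead, use D-PCM and compensate for electron density outside the cavity. This typically removes 0.5–1 unit of error, whereas D-PCM alone offers no benefit.

Give all species `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, adding `ICOMP=4` for compensation alongside `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Resist enlarging the basis. Evaluate pKa = ΔG/1.364 − 1.74 for proton donation to water (kcal/mol, 298 K, 1 M). Because support is limited, verify the setup on measured analogues.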